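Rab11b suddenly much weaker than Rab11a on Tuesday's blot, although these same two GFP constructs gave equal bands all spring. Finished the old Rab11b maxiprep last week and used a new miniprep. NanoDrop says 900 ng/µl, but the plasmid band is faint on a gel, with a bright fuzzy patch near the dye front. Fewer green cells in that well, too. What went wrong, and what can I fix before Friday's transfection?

Your miniprep is almost certainly full of RNA. That's the fuzzy patch, and it inflates the NanoDrop reading, so you transfected much less plasmid than you thought.

- Ideally, grow a fresh overnight culture and make a transfection-grade midiprep. Add fresh RNase A to the resuspension buffer (100 µg/ml), since missing or old enzyme is the usual culprit, and don't overload the column.
- If time is short, treat the miniprep with RNase A for 30 minutes at 37 °C and column-purify it, though the yield may be low.
- Measure both plasmids with a Qubit dsDNA assay, or compare linearized samples on a gel.

Transfect equal amounts on Friday. If Rab11b still lags, suspect endotoxin and use an endotoxin-free prep from sequence-verified stock.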